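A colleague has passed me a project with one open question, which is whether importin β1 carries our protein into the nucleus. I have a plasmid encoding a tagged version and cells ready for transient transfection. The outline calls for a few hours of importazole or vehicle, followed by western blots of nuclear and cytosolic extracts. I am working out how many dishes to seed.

I can't assume that whatever the nucleus loses will appear in the cytosol. This drug can leave cells with less transfected protein altogether, weakening both bands even when entry is blocked.

So I'll double the dishes to include a non-nuclear protein with a matching tag and promoter, under both treatments. Its cytosolic signal will estimate the overall loss, and its nuclear signal will define background.

I'll verify purity with lamin and GAPDH, then normalise nuclear tag to the first and cytosolic tag to the second. In each of three independent repeats, I'll divide the proportion of nuclear signal remaining after treatment by the proportion of cytosolic signal remaining. I'll believe import is impaired only if that stays below one, my nuclear bands clear background, and the control shows no similar nuclear drop.

Reports of the overall loss are inconsistent, and my two proteins might respond differently, so both need drug and vehicle whole-lysate lanes. A severe drop would mean checking viability and easing the treatment. Afterwards, I'll seek support from importin β1 co-immunoprecipitation and images of weak-binding mutants.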